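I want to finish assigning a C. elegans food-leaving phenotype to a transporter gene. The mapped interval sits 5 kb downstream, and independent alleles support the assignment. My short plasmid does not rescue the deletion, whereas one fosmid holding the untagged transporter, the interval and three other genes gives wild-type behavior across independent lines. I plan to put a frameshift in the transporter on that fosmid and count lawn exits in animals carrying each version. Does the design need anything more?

The downstream interval and the ineffective plasmid remind me of exp-1. Its social behavior is rescued by two overlapping fosmids spanning 70 kb, though not effectively by either one, and stopping at a small construct there could mean rejecting the right gene. If I had only a failed plasmid and good genetics, I would compare a single fosmid with a wider pair at matched dose.

But my single fosmid already restores the behavior I mapped. That makes a wider span unnecessary, whatever is wrong with the plasmid. A second clone would only give me more sequence to account for. What remains is the ordinary question of which gene on the working clone is responsible, and the frameshift addresses it.

First, I will place the frameshift in an early coding exon shared by all the transporter's isoforms, avoiding any overlapping gene. I will sequence the edit and check by restriction digest that the clone has not rearranged.

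Second, I will inject the intact and edited fosmids into the deletion strain at the same concentration, with the same marker and total DNA. I don't want a difference between the mixtures to pass for an effect of the edit.

Third, I will keep at least three independent lines for each version, since arrays vary in copy number and expression.

Fourth, I will count lawn exits blind to genotype, running wild type and siblings without arrays on the same days.

Finally, I will compare the two sets. Loss of rescue with the frameshift will show that the fosmid works through the transporter. If rescue persists, I will check that the edit really eliminates function and then examine the other three genes.

The design can stay as it is. I will start editing the one fosmid.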